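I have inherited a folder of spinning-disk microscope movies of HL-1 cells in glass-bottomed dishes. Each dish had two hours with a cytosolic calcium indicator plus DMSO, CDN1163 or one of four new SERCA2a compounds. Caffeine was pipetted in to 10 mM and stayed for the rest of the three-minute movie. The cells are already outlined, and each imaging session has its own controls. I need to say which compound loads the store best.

My instinct is to call CDN1163 full activation, but it can also slow calcium removal roughly tenfold or more, possibly through the Na⁺/Ca²⁺ exchanger. Its peak could be inflated under a microscope too.

I'll therefore express each cell's baseline-subtracted peak as a percentage of that session's DMSO mean. I'll also time every fall from peak to half that height, then summarize by dish. Taller responses with normal decay support better loading. Dishes taking over twice the DMSO time get flagged as confounded. That threshold is unvalidated, so I'll check how much control dishes vary.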